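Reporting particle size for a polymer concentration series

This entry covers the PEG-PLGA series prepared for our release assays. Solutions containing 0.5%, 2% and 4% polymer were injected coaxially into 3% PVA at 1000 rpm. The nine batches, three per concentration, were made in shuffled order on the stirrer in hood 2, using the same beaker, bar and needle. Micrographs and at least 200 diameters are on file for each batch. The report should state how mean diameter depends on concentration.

1. Read the equipment record first. When conditions are made on different stirrers, hardware alone can shift diameter by about a third despite matching settings. Here one stirrer, beaker, bar and needle served throughout, so compare the concentrations directly. No stirrer term or extra batches are needed.

2. Inspect the micrographs, because rough or fused particles can make a diameter misleading.

3. Calculate one mean diameter per batch and take its natural logarithm. Particles from one bath share a history, so the nine batches are the replicates.

4. Run a one-way analysis of variance on those values, with concentration as the factor. The shuffled order guards against drift being mistaken for a concentration effect.

5. Exponentiate the differences from the 0.5% group and their confidence limits. This gives size ratios, which are easy to use when choosing a formulation.

6. Report those ratios as the effect of polymer concentration, and name the equipment and speed. The comparison stands as it is, and the record lets a colleague reproduce the absolute sizes.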